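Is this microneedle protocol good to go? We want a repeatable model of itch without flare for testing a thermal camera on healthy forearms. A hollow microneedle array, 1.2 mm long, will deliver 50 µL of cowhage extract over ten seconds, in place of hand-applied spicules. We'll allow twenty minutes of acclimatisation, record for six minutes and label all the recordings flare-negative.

Best answer: Not yet. Your device resembles the original applicator, but deposits its load differently. When selectivity rests on confinement to one layer, pushing liquid further in can recruit targets that were formerly out of range.

Spicules leave a tiny superficial dose, whereas your array sends fluid into the dermis, much like a syringe. It may therefore excite the mechano-insensitive C-fibres behind flare, and you could blame the camera for false positives that were real vasodilation.

Cowhage is nearly flare-free only on spicules. Conventionally injected extract gives roughly 14 cm² instead of 1 cm², probably because it reaches deeper endings. For your array that is a suspicion, which a laser Doppler pilot can settle. Compare extract, vehicle and histamine through the device, scanning at baseline, 1.5 and 3.5 minutes. Include β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, which itch without widespread flare by ordinary injection and are your better candidates. Choose one that gives clear itch through the array while its vasodilated area stays close to vehicle's.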